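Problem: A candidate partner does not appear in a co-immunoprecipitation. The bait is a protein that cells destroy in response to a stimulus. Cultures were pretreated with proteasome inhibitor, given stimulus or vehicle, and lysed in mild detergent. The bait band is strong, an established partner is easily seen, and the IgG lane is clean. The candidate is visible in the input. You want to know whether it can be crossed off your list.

Possible cause: The inhibitor may have weakened the interaction. It can preserve the bait and enrich one partner while reducing another, so good controls do not validate this negative. Having it in both arms is no safeguard, because it can suppress the response to the stimulus.

Remedy:

1. Run a time course without inhibitor, blotting for bait and partners. Choose an early harvest at which binding is detectable and enough bait remains.
2. Compare vehicle and stimulus, each with and without inhibitor, side by side. If you can manage only two samples, leave it out of both.
3. Lyse cold in mild detergent with ordinary protease inhibitors, and use stimulated lysate for the IgG control. Make up for scarce bait with more cells.
4. Divide each background-subtracted partner signal by the precipitated bait signal.

Reporting: Until the side-by-side test is done, write "binding was undetected in proteasome-inhibited cells." Evidence for this effect is narrow, and its frequency is unknown. Some partners benefit from inhibition, and the four arms will show how yours responds.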